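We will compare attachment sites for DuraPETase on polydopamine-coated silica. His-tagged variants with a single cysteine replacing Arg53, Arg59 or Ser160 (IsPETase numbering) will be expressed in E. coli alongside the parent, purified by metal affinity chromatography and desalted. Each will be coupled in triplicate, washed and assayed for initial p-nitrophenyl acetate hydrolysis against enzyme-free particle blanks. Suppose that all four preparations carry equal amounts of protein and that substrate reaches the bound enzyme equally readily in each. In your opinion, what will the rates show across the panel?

With protein loading and substrate access equal, the rates depend on whether each variant still has working catalytic machinery. Arg53 and Arg59 are surface residues outside the catalytic triad, so replacing and tethering them should leave substantial esterase activity. The parent should also be active, since polydopamine couples to amines and does not require an added thiol.

Ser160, however, is the nucleophile of the Ser160–Asp206–His237 triad. Replacing it with cysteine usually cripples a serine hydrolase. The thiol might support slight turnover of an activated ester such as p-nitrophenyl acetate, but any molecule attached through that thiol would lose even this. Its low rate would therefore say nothing about attachment geometry. Assaying the soluble proteins would reveal the defect before coupling, and another surface residue should be chosen as the third site.

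I expect the parent, R53C and R59C to give clear activity, in an order that cannot be confidently predicted, and S160C to lie at or near the particle blank because it has lost its catalytic serine.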